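A conditional knockout is meant to reveal a gene's function by comparing mice before and after its deletion. In one Atf4 line, however, the DNA inserted to permit deletion already disables the gene, so deleting it seems to do nothing.

Immune cells in collagen can drift outward even when attractant is added evenly, possibly because the gel binds some. Subtracting this control understates their migration up a real gradient. Both controls already contain some or all of the effect being sought.

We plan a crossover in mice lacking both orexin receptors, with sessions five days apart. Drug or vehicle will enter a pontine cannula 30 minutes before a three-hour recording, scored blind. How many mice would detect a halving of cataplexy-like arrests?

This control is also an intervention, and could absorb the effect.

| Case | Control | What is hidden |
|---|---|---|
| Knockout | Inserted DNA | Loss of function |
| Migration | Even attractant | Directed movement |
| Narcolepsy | Implant and vehicle | Fewer arrests |

A study sized from unoperated mice would probably miss a working drug. Unlike the drift, this cannot be repaired by switching baselines, because drug must still be tested against vehicle.

On limited evidence, expect pontine vehicle to cut arrests by about 95%, to 0.6 per session, although intraperitoneal saline spares them. Large increases remain detectable, but a halving needs at least 82 mice with one session per treatment. Pilot ways to raise the vehicle count, such as longer recovery, and calculate numbers from the count you measure.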